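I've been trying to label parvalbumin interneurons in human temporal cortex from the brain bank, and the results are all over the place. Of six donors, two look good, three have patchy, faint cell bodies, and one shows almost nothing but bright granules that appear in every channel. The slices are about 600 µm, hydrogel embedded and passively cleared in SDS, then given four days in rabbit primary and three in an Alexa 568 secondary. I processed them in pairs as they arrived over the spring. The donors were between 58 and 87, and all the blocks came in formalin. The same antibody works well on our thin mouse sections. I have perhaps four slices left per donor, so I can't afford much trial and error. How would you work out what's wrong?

My best bet is that the donors spent different times in formalin, which masks epitopes and slows clearing. The granules are almost certainly lipofuscin. Before using more slices, ask the bank for fixation duration, postmortem interval and tissue pH, and compare these with your results, processing dates and days in SDS.

Then cut 40 to 50 µm sections from spare block, or one uncleared slice each from a good, a patchy and the worst donor. Stain them together with and without retrieval, including NeuN and a no-primary control.

- If retrieval restores PV, it's masking. Try citrate at pH 6 for 30 minutes at 80 °C. For embedded slices, start gentler, with an hour at 50 °C in PBS with 0.2% Triton, and check an offcut tolerates it.
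- If thin sections work without retrieval, suspect penetration or clearing, especially if your stacks fade centrally. Give each antibody a week or more. Don't just clear to transparency, since extra SDS can make labeling shallower, probably by damaging epitopes. That may not hold in every lab or in long-fixed tissue, so clear quarter slices from one donor for one, two and three days and your usual time, then compare PV depth and brightness. Failures that follow processing pairs suggest a batch problem.
- If both markers stay weak, suspect degradation or irreversible overfixation, and request better preserved tissue.

For lipofuscin, photobleach under a bright white LED in the cold for one to three days before staining. Switch to Alexa 647, and record an empty channel to identify remaining granules.

Confirm the fix on quarter slices, then run all six donors together. If thick tissue stays uneven, count in thin sections, since faint staining could masquerade as PV cell loss.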